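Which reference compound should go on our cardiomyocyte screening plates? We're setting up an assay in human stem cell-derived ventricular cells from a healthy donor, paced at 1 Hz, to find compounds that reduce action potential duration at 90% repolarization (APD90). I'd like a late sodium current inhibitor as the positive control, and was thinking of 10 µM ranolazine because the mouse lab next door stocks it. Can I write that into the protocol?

Your cells are human and rely on IKr, a potassium current that ranolazine blocks. Inhibition of late sodium current therefore won't tell you which way APD90 will go. The drug shortens corrected QT in patients with long QT syndrome type 3, but your donor is healthy.

Even in adult mouse ventricular myocytes, where IKr is negligible, 30 µM ranolazine prolongs APD90, whereas the more selective eleclazine shortens it at 10 µM. That contrast is established for acutely treated mouse cells at 1 Hz and 35–37 °C, so choose your control by testing it in your own cultures.

Measure APD90 before and during ranolazine exposure, and compare the percentage change with vehicle wells read at the same times. This gives you the direction of the effect without identifying the channels responsible.

If APD90 shortens, keep ranolazine for those assay conditions, with no claim of selectivity. If nothing changes, confirm late current block and test another inhibitor, as opposing effects may be cancelling. If it lengthens, put eleclazine through the same comparison and adopt it if it shortens APD90.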